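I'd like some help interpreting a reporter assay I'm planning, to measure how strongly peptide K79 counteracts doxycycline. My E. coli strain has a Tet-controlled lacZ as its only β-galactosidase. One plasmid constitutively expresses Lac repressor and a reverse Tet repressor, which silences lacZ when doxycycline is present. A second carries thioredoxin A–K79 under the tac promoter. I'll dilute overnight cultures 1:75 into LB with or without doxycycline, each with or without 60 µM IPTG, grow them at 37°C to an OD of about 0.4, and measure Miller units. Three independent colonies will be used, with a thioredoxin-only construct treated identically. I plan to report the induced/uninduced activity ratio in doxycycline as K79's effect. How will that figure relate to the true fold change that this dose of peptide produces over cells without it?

Let's start with what an induced/uninduced ratio assumes. It suits products whose trace expression does nothing measurable, so that uninduced can stand for absent. Here we have a strong, leaky tac promoter on a plasmid, making a peptide that acts on a repressor. Lac repressor reduces that leak without abolishing it, and basal peptide is present throughout the overnight culture and the assay.

How much would matter? With doxycycline, our denominator is a small, repressed signal, so slight relief changes it substantially. As a rough illustration, suppose peptide-free cells give 2% of full activity, leak raises that to 6%, and IPTG gives 60%. We would report tenfold for a true thirtyfold effect. Leak would be harmless if basal K79 were too scarce to compete with doxycycline, but for an effective peptide, some relief is likely. IPTG or thioredoxin could also shift activity, though probably only slightly at 60 µM, and our control covers that.

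So we should expect your ratio to underestimate the true fold change, by a factor the data must supply. We should instead divide K79 activity by thioredoxin-only activity, both with doxycycline and IPTG. Comparing the same two strains in doxycycline without IPTG then shows how much the leak contributes.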